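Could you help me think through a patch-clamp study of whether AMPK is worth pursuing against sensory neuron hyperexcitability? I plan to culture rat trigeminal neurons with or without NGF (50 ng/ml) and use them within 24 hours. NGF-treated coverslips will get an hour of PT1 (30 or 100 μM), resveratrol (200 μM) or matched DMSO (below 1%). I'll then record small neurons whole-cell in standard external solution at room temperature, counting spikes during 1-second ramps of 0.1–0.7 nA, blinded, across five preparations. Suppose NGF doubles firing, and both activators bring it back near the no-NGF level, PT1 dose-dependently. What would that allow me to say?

Spike counts reflect the channels available during the ramp, so a compound that blocked sodium channels directly could lower firing with no contribution from AMPK. That is a fair concern for resveratrol, which can inhibit sodium currents at concentrations below 200 μM. However, you describe pretreatment followed by recording in standard external solution, where reversible block should largely wash out. To explain the whole result, enough of both compounds would have to remain to halve firing. Some resveratrol could linger in membranes, but PT1 is structurally unrelated, activates AMPK differently, and gives no particular reason to expect the same persistent block. Dose dependence alone would not distinguish these explanations, so the agreement between compounds carries more weight.

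Unhealthy neurons could also fire less. An injury large enough to halve firing would probably show in resting potential, input resistance or spike shape, all available from your recordings. Matched DMSO accounts for the solvent.

You could say that two distinct AMPK activators reverse NGF-induced hyperexcitability in cultured small trigeminal neurons, which is good reason to pursue AMPK. That supports its involvement without yet establishing that it is required, or that the effect extends to pain in animals. Keep the recording bath drug-free and note the washout time. In the follow-up, confirm increased ACC phosphorylation, test whether AMPK knockdown removes the effect, and check sodium currents during brief drug application, giving PT1 more weight than resveratrol.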